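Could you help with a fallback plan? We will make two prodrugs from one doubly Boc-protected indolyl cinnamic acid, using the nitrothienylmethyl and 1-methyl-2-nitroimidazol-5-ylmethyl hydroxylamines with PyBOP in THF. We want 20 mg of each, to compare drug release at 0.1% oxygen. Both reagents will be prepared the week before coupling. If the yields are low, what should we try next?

You are treating two reagents as interchangeable, both in the method and in asking for one fallback. Intermediates that wait between steps can be lost before the reaction starts. Even when two are lost in this way, a cure for one need not cure the other, because a shared symptom doesn't establish a shared rate or cause.

Both of yours decompose, and what to do about each is a matter of experience. The thiophene reagent couples well when fresh, so make it immediately before use. The nitroimidazole reagent is unstable enough to warrant abandoning the coupling, and how or how fast it breaks down is unknown. If you extend the thiophene remedy to it, you could lose weeks on ever quicker, colder attempts and still have only half your comparison.

For the nitroimidazole, I would go straight to alkylation of the protected hydroxamic acid. You can make that in 50–65% yield with carbonyldiimidazole (1.5 equivalents) followed by hydroxylamine hydrochloride (2 equivalents). Stir it with sodium hydride in dry DMF at −5 °C for 20 minutes, then add the chloromethyl nitroimidazole, trying 1.0–1.1 equivalents of each. Avoid all contact with this strong alkylator, and guard against runaway by keeping the scale small and never heating. After 18 hours at room temperature, you should obtain 70–85% of the O-linked compound.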